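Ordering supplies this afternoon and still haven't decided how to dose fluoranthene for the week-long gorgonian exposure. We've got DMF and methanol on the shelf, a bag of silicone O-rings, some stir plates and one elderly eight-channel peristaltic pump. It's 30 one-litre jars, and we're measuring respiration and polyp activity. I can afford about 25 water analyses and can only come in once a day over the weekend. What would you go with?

I'd use the O-rings for passive dosing. They replace fluoranthene lost to glass and tissue, whereas DMF spikes fade between renewals, and I wouldn't trust that pump unattended.

Wash the rings in methanol, then load them for about 72 hours in methanolic fluoranthene, one strength per treatment. Dilutions of a saturated solution give roughly proportional water concentrations, topping out around 100 to 200 µg/L. Rinse thoroughly in water, and prepare control rings in clean methanol.

Try five concentrations plus a control, with five jars each and about 20 g of silicone per jar. Keep the water moving and the rings off the tissue. Renew daily with seawater stirred overnight with a second set of rings, cover the jars and check oxygen. Exclude UV, which greatly increases toxicity.

Spend four analyses on a pilot jar containing a gorgonian, 18 on all six groups at the start, middle and end, and keep three spare. If the pilot drops by more than 20%, add silicone or improve mixing. If you can't mix every jar or spare the loading time, use daily DMF spikes at about 5 µL/L, dropping one concentration to fit both seawater and solvent controls. Even below the usual 100 µL/L limit, DMF can make the stony coral Montipora digitata eject its mesenterial filaments (digestive threads) while colour and survival stay normal. Gorgonians may differ, so compare the two controls for ejected filaments as well as polyp activity and respiration.

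This afternoon, order fluoranthene, amber sample bottles with PTFE-lined caps, and enough methanol and rings for both sets, about 1.2 kg of silicone.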